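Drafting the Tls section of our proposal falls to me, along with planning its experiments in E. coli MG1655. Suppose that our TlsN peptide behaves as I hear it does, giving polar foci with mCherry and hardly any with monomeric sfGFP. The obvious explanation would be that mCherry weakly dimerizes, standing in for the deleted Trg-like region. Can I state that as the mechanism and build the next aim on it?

No, I can only propose it. The behavior itself I can state flatly: with C-terminal tags and plasmid expression in liquid culture, TlsN goes to the poles on mCherry and almost entirely fails to on monomeric sfGFP. Making sfGFP dimerize restores the foci.

That makes weak dimerization a likely account of mCherry's effect without proving it. The red construct might simply yield more intact fusion. The idea that the Trg-like region dimerizes native Tls is a further unproven step, and an aim that assumes it could collapse. Nor will glycine, R4D and R4K controls close the gap, since they speak to the need for the peptide and leave the tag unchanged.

What I can build on is the sfGFP comparison, so the work will go like this.

1. I'll use TlsN on monomeric sfGFP, with arginine at 206, as the test of sufficiency.
2. I'll set the R206A and N149Y fusions beside it, since either dimerizing change gives pronounced localization. All three will have one linker and vector and grow in tryptone broth with 15 µM IPTG.
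3. I'll measure the fraction of cells with foci against full-length Tls on monomeric sfGFP. Growth on 0.5% agar won't serve, because Tls disperses there and neither mCherry nor the dimerizing variants localize the peptide.
4. I'll verify that the lone tags are diffuse and that our fusions are intact and similarly abundant before assigning differences to dimerization. The mCherry fusion belongs in that abundance check too.
5. I'll measure flagellar gene expression and motility separately. Even though TlsN-mCherry localizes, its repression is only partial and it doesn't significantly inhibit motility.

The proposal will say that TlsN is sufficient for polar localization when dimerized, and will offer weak dimerization as the probable explanation for mCherry. I'll write the next aim as a test of whether the Trg-like region dimerizes Tls.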